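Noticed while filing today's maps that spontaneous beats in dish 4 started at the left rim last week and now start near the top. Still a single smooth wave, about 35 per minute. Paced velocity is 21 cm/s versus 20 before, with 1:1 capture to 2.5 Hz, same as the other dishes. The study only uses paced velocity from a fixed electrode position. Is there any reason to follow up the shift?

No, the shift doesn't need following up. Spontaneous beats start from whichever patch of cells happens to fire fastest, and in a monolayer several patches usually have similar rates. Small changes as the culture matures, or in temperature or time since feeding, are enough to let another take over. Rim sites often lead because they have fewer neighbours loading them electrically.

The measurements that matter for your study are reassuring. A change from 20 to 21 cm/s is within ordinary variation between sessions, capture matches the other dishes, and a single smooth wave indicates a well coupled sheet. At 35 per minute, the spontaneous rhythm is also slow enough for pacing at 1 Hz or above to override it, so your electrode determines where the measured wave starts.

Keep dish 4 in the study, file the maps and carry on with the same pacing protocol.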